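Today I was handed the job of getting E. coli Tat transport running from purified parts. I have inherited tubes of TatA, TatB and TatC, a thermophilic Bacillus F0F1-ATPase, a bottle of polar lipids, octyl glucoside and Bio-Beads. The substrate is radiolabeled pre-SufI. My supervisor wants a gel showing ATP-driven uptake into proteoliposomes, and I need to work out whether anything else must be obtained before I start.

A band survives protease when SufI reaches the vesicle interior, a journey that apparently begins with binding to the glycolipid MPIase. My ingredients won't supply enough, so I must get purified E. coli MPIase first.

I'll make liposomes with MPIase and dioleoylglycerol at 25% of phospholipid apiece, then add one part to four parts proteoliposomes by phospholipid. Three freeze-thaw-sonication cycles should fuse them, giving 5% apiece before extrusion. My control will omit only MPIase. I'll divide all protected SufI by input, since looking only for the cleaved form could hide success.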